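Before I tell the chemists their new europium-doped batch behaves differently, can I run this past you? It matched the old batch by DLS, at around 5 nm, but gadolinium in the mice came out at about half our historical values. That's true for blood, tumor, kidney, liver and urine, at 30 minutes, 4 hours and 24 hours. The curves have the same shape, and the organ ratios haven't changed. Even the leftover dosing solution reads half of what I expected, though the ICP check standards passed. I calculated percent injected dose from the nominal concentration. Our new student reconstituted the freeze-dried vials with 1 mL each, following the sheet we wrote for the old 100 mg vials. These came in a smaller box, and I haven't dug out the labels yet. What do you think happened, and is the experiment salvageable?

My best bet is that the new vials hold 50 mg, so you injected half the intended dose. The dosing solution is the giveaway, since it reads low without ever having been in a mouse. Hold off telling the chemists that the batch behaves differently.

Read the labels first, and ask for the batch's gadolinium content per vial. If they really are 100 mg, the next possibility is less gadolinium per milligram, because europium replaced some or the powder contains more salt or excipient. After that, consider a reconstitution error or a shared ICP dilution error, which check standards wouldn't catch. Reconstitute a fresh vial yourself and measure gadolinium and europium, digesting an old batch sample alongside. If the old batch also reads half, look at sample preparation and the spreadsheet.

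The experiment is very likely salvageable. Recalculate percent injected dose from the measured dosing solution concentration and each injected volume, and the values should line up with your historical data. The unchanged curves and organ ratios already suggest comparable behavior.

Report the actual dose, and repeat only work that depends on absolute gadolinium, such as MRI contrast or radiosensitization. Keep the leftover solution, and rewrite the sheet around a target gadolinium concentration. For 50 mg vials of the same composition, use 0.5 mL.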